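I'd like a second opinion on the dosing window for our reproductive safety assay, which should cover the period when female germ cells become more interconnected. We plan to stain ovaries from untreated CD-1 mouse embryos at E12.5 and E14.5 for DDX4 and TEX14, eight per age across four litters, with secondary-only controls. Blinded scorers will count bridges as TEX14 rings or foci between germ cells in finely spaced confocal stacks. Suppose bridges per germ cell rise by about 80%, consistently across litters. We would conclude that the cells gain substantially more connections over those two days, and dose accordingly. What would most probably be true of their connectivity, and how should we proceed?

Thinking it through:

Germ cell bridges arise through incomplete cytokinesis, so each division adds one cell and at most one bridge. A cyst of n cells consequently has n minus one bridges, however it branches. Bridges per cell equal 0.5 for pairs, 0.75 for four cells and about 0.88 for eight, and never reach one. Counting each bridge for both partners doubles these values without changing the proportional rise.

An 80 percent increase therefore requires a starting value below about 0.56, meaning that groups at E12.5 average little more than two cells. Even starting from pairs, they would have to reach about ten cells. Yet cysts have been forming since roughly E10.5, and with four-cell groups at E12.5 the greatest possible rise is a third. Divisions also wind down as meiosis begins around E13.5, while cyst fragmentation removes connections. A real gain this large would need a sparsely connected starting population and almost no subsequent breakage.

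A change in what gets counted is more plausible. Bridges are around a micrometre across or smaller, so changes in size or TEX14 content can move many across the detection threshold. Detecting half initially and nine tenths later would produce the entire rise. TEX14 foci may also include remnants of severed bridges. Blinding, fine optical sectioning and secondary-only controls cannot establish that a focus is an open connection, and developmental changes in staining would recur across litters.

Most probably, true connections per cell rise much less than 80 percent, and they could be steady or falling. The dosing window should not be fixed from this count. First measure connectivity independently of TEX14, using serial electron microscopy on a small sample from E11.5, E12.5 and E14.5. Provisionally, dosing from about E10.5 through E14.5 is more likely to cover the period when connections form.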